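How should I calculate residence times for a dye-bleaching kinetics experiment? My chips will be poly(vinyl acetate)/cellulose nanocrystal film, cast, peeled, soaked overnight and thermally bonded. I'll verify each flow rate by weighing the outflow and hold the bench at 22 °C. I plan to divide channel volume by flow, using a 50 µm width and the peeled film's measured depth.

Most people would question the pump, but weighing the outflow covers that.

Look instead at the depth, an intermediate result standing in for a final one. Such stand-ins exaggerate success because the remaining steps can still fail. A drug that stops liver flukes moving looks lethal, for instance, though they may stay alive for days.

Likewise, a well-copied groove isn't yet a channel. Soaking and bonding leave only about 25–50% of its depth, so your residence times would be roughly two to four times too long, and your reaction would seem correspondingly slow.

Leave the dried film on its mold and heat-press it between PTFE sheets at 90 °C for an hour, pressing the cover too. This preserves the shape through bonding, though the grooves start somewhat shallower. Then section bonded chips and calculate volume from that open area.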